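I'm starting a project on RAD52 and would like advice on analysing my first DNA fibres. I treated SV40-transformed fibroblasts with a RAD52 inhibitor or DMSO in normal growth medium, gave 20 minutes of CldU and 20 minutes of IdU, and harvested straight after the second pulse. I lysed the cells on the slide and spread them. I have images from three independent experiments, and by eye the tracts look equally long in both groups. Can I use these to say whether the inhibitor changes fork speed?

Yes, ordinary length measurements will answer that. Equal lengths can mislead when RAD52-inhibited cells are labelled and then held in hydroxyurea to test fork protection. A stalled, reversed fork may lose one nascent strand while the other still stains, and S1 nuclease is needed to reveal the loss. You harvested growing cells immediately after labelling, with no stall imposed. You are measuring how far forks travelled during a pulse, and undigested fibres are the right material for that.

First, have a colleague rename the files so that you score them blind. Check the pixel calibration, and use fields from several parts of each slide, because stretching varies across a spread.

Next, select isolated fibres with a CldU segment joined to an IdU segment. Leave out tangles, tracts that run off the image, single-colour tracts and merging forks, since these do not give a reliable distance for a known labelling time. Aim for 150 to 200 forks per sample.

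Measure each IdU segment in micrometres and apply the customary conversion for spreads:

Fork speed in kb/min = length in µm × 2.59 kb/µm ÷ 20 min.

A 10 µm tract therefore corresponds to about 1.3 kb/min. The conversion is approximate, so put more trust in the comparison between treatments than in the absolute speed. Measure CldU as well. With equal pulses and steady progression, the two lengths should be similar.

Finally, take the median speed for each sample and compare inhibitor with DMSO as three pairs, one per experiment. Plot the individual forks behind the medians, and report the difference with its confidence interval.

If the medians agree and the interval is narrow, you can say that this dose has no appreciable effect on fork speed during unperturbed growth. You do not need to prepare new slides.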